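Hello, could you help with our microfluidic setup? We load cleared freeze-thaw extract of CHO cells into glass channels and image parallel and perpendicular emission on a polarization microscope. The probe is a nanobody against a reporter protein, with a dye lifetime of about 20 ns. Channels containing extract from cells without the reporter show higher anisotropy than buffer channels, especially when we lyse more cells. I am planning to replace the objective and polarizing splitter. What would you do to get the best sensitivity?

Hold off on the hardware and try a nuclease. Your extract carries DNA and RNA that spinning does not clear. They can slow a nanobody's tumbling, which raises anisotropy on a microscope just as in a plate reader.

1. Run three freeze-thaws in PBS plus 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors.
2. Split the lysate and add Benzonase-type nuclease to half. Keep both halves at 37 °C for 90 minutes, assuming 50 million cells per mL.
3. Pellet debris (20,000 × g, 4 °C, 20 minutes). Image both beside buffer, 10 minutes after adding an irrelevant nanobody carrying your dye.
4. Push digestion until the reading bottoms out, and blot for intact, soluble reporter. This shows whether nucleic acids matter, though it won't prove viscosity is responsible.
5. If excess remains, image extract without probe, then investigate nonspecific sticking.

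Afterward, calibrate below saturation in a constant amount of digested reporter-free extract, subtracting the irrelevant probe's signal. Your detection limit is 3.3 blank standard deviations divided by the slope. Subtraction without digestion would leave your window narrowed.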